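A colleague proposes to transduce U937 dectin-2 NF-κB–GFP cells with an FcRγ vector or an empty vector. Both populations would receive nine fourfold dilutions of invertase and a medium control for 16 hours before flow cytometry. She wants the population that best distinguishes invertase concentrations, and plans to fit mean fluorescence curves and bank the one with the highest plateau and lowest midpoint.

The titration is suitable, but the selection rule will bank the wrong population. The FcRγ cells will reach a higher plateau and respond to roughly fifty times less invertase. They will also be brighter at rest and noisier, and will carry little more than half as much information about concentration. Curves through the means hide the overlap between cells given different doses.

She should keep the individual events, about 100,000 per population across the ten conditions, and calculate channel capacity. After binning GFP, she can find the fraction of cells in each bin at each dose. Weighting those fractions by dose probabilities gives a joint distribution, whose mutual information is H(dose) + H(GFP) − H(dose, GFP), with each H equal to −Σp log₂p. Capacity is the largest value obtainable by varying the weights.

To correct for sampling bias, she should recalculate it on resamples of several sizes N and extend a straight-line fit against 1/N to zero. Scrambling the dose assignments should leave essentially no information.

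She should then bank the population with more bits, expecting it to be the empty-vector one.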